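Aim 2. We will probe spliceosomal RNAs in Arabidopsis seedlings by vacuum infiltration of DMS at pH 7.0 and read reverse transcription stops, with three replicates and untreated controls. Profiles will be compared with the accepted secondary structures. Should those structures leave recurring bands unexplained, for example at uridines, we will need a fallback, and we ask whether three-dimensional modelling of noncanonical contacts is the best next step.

Review. The fallback allows the shape of the molecule to vary while taking its chemical composition from the gene. Living cells alter residues after synthesis, and an altered residue may answer a probe differently. A model that lacks this possibility can fit the anomaly only by bending the structure.

Plant spliceosomal RNAs contain pseudouridine, which the gene sequence cannot distinguish from uridine. In human RNA this base appears to be more reactive towards DMS, so your modelling could produce contacts whose only support is an unrecognised modification. For seedlings this is just a suspicion, and even the existing findings differ from lab to lab.

I would rewrite the fallback to say that reproducible U stops may mark pseudouridines and will be checked before any modelling. Retain them in the reported profiles, but restrain folding with A and C only. Treat about 30 micrograms of RNA from unprobed seedlings with 0.17 M CMCT in denaturing buffer near pH 9 for 10 minutes at 37 °C. After precipitation, reverse for four hours at 37 °C in carbonate at pH 10.4. Include a control lacking CMCT, and repeat if widespread G and U stops suggest incomplete reversal. Reserve the modelling for reactive uridines that test negative.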